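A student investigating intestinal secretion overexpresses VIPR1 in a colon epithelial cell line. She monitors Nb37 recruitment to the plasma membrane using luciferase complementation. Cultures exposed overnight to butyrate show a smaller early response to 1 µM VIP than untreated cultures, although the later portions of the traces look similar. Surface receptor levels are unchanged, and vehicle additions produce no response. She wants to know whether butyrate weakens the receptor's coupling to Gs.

**1. Why does the smaller response leave her question open?**

VIPR1 also activates Gq/11, which can add a rapid, short-lived component to surface Nb37 recruitment. Butyrate might have reduced that component while sparing Gs. Vehicle wells activate neither pathway, so they cannot distinguish these explanations.

**2. What should she measure instead?**

She needs the response that persists when Gq/11 is inhibited. She should preincubate both kinds of culture with 1 µM YM-254890 or matched 0.1% DMSO for 30 minutes at 37°C. These remain present through a 5-minute baseline and 30 minutes with VIP or vehicle. Within each condition, she calculates mean fold over baseline with VIP minus mean fold over baseline with vehicle. A butyrate effect that survives YM-254890 supports weaker Gs coupling, whereas one that disappears points to Gq/11.

**3. How can she check that this works in her cells?**

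Support is limited to two receptors overexpressed in HEK293 cells, and crosstalk could blur the separation. She can use p63RhoGEF recruitment to verify Gq/11 activation and its blockade in her colon line.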